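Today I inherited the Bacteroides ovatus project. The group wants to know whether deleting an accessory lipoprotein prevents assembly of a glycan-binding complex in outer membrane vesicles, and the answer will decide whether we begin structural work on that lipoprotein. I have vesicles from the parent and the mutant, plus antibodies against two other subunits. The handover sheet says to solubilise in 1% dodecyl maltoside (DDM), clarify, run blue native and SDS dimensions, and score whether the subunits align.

I will dilute both extracts in 0.5% DDM buffer and reconcentrate them on 100 kDa filters before scoring assembly. Loaded straight after clarification, vesicle proteins can streak so widely that an intact complex gives no aligned spots. I could mistake that for an assembly defect. Excess lipid is the suspected reason, and spinning again is unlikely to remove lipid that is already solubilised.

Both strains need identical handling, with everything kept cold.

First, I will put aside some of each extract untreated. I will combine 250 µl of the remainder with 2.25 ml of native sample buffer containing 0.5% DDM and transfer it to a regenerated cellulose unit. The 100 kDa cutoff matters because tighter membranes accumulate DDM's roughly 70 kDa micelles.

Next, I will return each sample to 250 µl, trying 3,000 × g in brief spins with gentle mixing between them. Half will go through another tenfold dilution and concentration using 0.1% DDM. I will keep the filtrates for blotting, since a subunit released in the mutant might pass through and seem absent.

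Then I will repeat the protein assay and match the loads. Coomassie G-250 goes in last, at about a quarter of the detergent concentration, so 40 µl in nominally 0.5% DDM takes 1 µl of 5% stock.

The evidence is only qualitative, from a single species, and lipid removal is unmeasured. I will therefore compare untreated, once-washed and twice-washed samples and use the least washing that resolves both strains. New subcomplexes in the washed parent would suggest that my handling is breaking the complex. Should smearing persist, I will try a glycerol gradient with detergent and run the fractions richest in the subunits.

Only when the parent gives compact, aligned spots and other complexes resolve in the mutant will I interpret lost alignment as a possible assembly defect.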